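It is easy to conclude that immune cells ignore an attractant if they move outward in a collagen droplet no faster than controls do. But controls given attractant everywhere can also drift outward, possibly because collagen adsorbs it. Any reference that produces the measured response makes the real response look smaller.

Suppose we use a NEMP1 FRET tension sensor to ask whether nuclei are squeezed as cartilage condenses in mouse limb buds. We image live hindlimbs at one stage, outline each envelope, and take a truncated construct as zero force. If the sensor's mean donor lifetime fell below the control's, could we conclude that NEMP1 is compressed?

Again, zero is defined by an intervention, whose own effect gets subtracted.

| Part | Droplet | Limb bud |
|---|---|---|
| Signal | Outward movement | Longer lifetime |
| Assumed zero | Uniform attractant | Truncated construct |
| Its own behaviour | Drifts outward | Reads long |
| False conclusion | No attraction | Compression |

The analogy cannot predict the reversed order. That is a particular, thinly documented property of this construct, possibly due to altered conformation or unintended attachments.

A sensor reading below its control therefore establishes neither compression nor failure. Check the control's localisation and regional consistency, and include a donor-only reference for zero FRET. Keep the fast decay component, probably autofluorescence, out of reported lifetimes. Confirm that Rho-kinase inhibition shortens the sensor's lifetime and micro-aspiration lengthens it. Then compare the full-length sensor inside and outside condensations, embryo by embryo.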